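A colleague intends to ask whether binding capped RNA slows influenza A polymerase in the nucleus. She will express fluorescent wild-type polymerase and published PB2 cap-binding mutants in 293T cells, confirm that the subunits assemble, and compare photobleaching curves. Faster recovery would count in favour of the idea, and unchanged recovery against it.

An intact trimer can still lack a host partner. For at least one strain's polymerase in 293T cells, PB2-F363A leaves assembly intact, removes most RNA polymerase II association and roughly quadruples mobility. She should probe purified complexes for serine-5-phosphorylated RNA polymerase II as well as PB2.

Unchanged recovery is also ambiguous. F404A moves normally, but still drives a cap-dependent reporter in another background, so it may retain binding.

She should proceed only with mutants that match wild type on both blots and prove defective in her own direct cap-binding and minigenome assays.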